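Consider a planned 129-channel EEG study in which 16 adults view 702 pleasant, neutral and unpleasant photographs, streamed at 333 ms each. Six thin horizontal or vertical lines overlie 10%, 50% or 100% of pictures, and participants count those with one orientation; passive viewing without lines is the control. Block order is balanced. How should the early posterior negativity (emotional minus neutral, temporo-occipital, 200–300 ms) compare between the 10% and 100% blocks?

The early posterior negativity should be clearly smaller in the 100% block, while the 10% block should resemble passive viewing. Emotional pictures attract extra visual processing, but they compete for it with the counting task. When every picture carries lines, participants must judge orientation three times a second, whereas at 10% most pictures require no such judgement.

The lines also evoke their own response, which might seem to spoil the comparison. However, they overlie emotional and neutral pictures alike, so that response largely cancels in the subtraction, and six thin lines hide little of a scene. With block order balanced, the reduction can reasonably be read as competition for attention.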